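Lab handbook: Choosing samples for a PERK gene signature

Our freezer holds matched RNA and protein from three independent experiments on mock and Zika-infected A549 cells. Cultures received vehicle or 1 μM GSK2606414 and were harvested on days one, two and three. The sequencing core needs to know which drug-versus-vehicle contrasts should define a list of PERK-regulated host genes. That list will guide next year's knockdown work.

1. Blot PERK, phospho-IRE1α and total IRE1α from every harvest, because the drug can partly suppress IRE1α phosphorylation on days two and three despite sparing it on day one.
2. Compare phospho/total IRE1α between drug and vehicle each day. ATF4 and spliced XBP1 cannot stand in, since they fade while the sensors stay phosphorylated.
3. Build the signature from days with PERK blocked and IRE1α unchanged, where attribution is strongest.
4. Confirm genes from other days by PERK depletion, because lowering the dose may not separate the two effects.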